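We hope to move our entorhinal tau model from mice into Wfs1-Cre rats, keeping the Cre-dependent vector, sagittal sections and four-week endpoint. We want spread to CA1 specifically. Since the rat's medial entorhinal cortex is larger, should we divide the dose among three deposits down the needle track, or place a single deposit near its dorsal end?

You would be asking one gene to define a cell type across new territory, where other cells may share it. Immunologists meet this with CD4, which is absent from mouse marginal zone B cells but present on most of them in rats, inflating T-cell counts. Your deeper deposits could similarly recruit unintended neurons and send tau to the dentate gyrus.

In mice, Wfs1-Cre alone doesn't secure CA1 selectivity. DV −3.3 mm gives it, but −3.7 gives dentate spread with weaker CA1 labeling, possibly through stellate cells. For rats this is only a suspicion, and the coordinates won't transfer. Favour the single dorsal deposit, but first compare dorsal and ventral reporter injections, co-stained for Wfs1 and reelin. Choose a site whose axons reach CA1 and spare the dentate.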